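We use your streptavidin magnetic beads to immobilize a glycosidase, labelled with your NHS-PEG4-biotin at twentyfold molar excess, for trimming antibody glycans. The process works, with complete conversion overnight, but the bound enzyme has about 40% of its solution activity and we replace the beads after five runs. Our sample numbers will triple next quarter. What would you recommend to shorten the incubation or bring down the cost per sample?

I'd first reduce the biotin labelling to a three- to fivefold molar excess. Retaining 40% activity is respectable for an immobilized enzyme, but twentyfold can modify important lysines and tether the enzyme at several points.

Label small batches at threefold, fivefold and twentyfold, desalt thoroughly, and assay each before and after binding. If activity falls on labelling, less biotin should help. If it falls on binding, try a lower loading density or a longer spacer such as PEG12 to improve access for the antibody. If you express the enzyme yourself, a single biotin on an AviTag is a good next step.

Run a time course too, sampling at 1, 2, 4 and 8 hours, since you may already be finishing well before morning. Keep the beads suspended by rotation and the reaction volume small.

For cost, extending bead life from five runs to ten would halve your bead and enzyme spending. Shorter incubations should help, as should 0.01 to 0.05% Tween 20 in the washes to limit bead loss, provided your analysis tolerates it. Store the beads at 4 °C and retire them when a control antibody shows incomplete conversion.

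Finally, if the enzyme is cheap or you already purify on Protein A afterwards, price up using it in solution, which could be both faster and cheaper.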